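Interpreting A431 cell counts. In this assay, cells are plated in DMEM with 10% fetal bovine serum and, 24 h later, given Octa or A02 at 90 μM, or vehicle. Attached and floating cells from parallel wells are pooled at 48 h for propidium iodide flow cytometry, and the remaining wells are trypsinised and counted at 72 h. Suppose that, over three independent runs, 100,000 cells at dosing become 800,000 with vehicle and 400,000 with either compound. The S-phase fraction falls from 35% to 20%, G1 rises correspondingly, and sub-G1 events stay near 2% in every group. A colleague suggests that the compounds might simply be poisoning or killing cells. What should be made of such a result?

The counts correspond to three doublings with vehicle and two with compound, an apparent lengthening of doubling time from 24 to 36 hours. Killing deserves consideration at 90 μM, but to explain this alone it would have to remove roughly a fifth of the cells every day.

The handling could conceivably hide such losses. Removing medium and rinsing discard dead cells, but the flow samples include the floaters. Centrifugation can lose fragments, and permeabilisation lets propidium iodide enter every cell, so sub-G1 reports DNA fragmentation and can miss necrosis. Even so, death on the required scale would be unlikely to leave sub-G1 unchanged at 2%, and indiscriminate killing would not readily explain the shift into G1. An early burst of killing would have to destroy half the culture yet leave no trace in the pooled material at 48 hours.

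The remaining materials offer little alternative. The solvent is covered by a matched vehicle, while serum may bind compound, lowering the free dose without creating an effect. Medium depletion and crowding would slow the denser controls first, shrinking the difference. A431 cells grip plastic firmly and can clump after trypsin, but a counting artefact would require selectively missing half the treated cells. It would also not explain why a separate measurement agrees so well: the S-phase fraction falls to about 0.6 of control, and the growth rate to about 0.67.

The result is best read as slowed proliferation with delayed passage from G1 into S, and cell death is unlikely to contribute much. Dye exclusion on unfixed, pooled cells would be a simple confirmation. Both compounds are predominantly cytostatic under these conditions, although the data do not identify a target or distinguish specific inhibition from nonlethal stress at 90 μM.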